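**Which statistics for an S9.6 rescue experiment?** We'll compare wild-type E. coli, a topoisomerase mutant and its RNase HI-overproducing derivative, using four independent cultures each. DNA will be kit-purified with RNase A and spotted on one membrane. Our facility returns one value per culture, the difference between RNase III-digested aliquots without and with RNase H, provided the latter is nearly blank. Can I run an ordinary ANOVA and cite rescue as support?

**Best answer:** People often ask about pseudoreplication, but your cultures are independent.

An antibody that responds to several materials does invite overcounting, provided the unwanted ones reach the number being analysed. With raw S9.6 spots they can. Double-stranded RNA may survive RNase A, light up the mutant and diminish with RNase HI overproduction, so rescue alone doesn't establish hybrids.

Your values, however, are taken after RNase III has digested that RNA, and include only what added RNase H removes. That is the appropriate measure of hybrid, with a separate background for every culture.

Go ahead with the ANOVA, subject to its normal assumptions, comparing mutant with wild type and with the overproducer. Treat the sizes as semiquantitative, and cite a lower value in the overproducer as supporting evidence.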